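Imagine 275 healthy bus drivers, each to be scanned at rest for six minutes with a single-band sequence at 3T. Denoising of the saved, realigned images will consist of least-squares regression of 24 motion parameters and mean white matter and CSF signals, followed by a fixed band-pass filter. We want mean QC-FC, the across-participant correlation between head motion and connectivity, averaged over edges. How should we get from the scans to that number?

Each time series mixes neural signal with noise, so connectivity depends on both the scan and whatever denoising subtracts. When ICA-AROMA chooses what to subtract, random starts yield different components, and cohort QC-FC changes between reruns, more widely with DiCER added.

Here neither step is present. With data Y and fixed regressors X, the least-squares residual Y − Xβ is unique. Filtering and correlation are deterministic too, so identical scans give identical QC-FC.

Therefore, run the pipeline once, correlate each edge with mean framewise displacement across drivers, and report the average.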